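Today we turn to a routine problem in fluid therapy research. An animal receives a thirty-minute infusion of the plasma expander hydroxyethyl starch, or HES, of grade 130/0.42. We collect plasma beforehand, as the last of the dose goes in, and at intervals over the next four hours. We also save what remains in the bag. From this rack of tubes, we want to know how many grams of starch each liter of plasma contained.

The numbers usually come from breaking the starch into sugar units and counting them with an enzyme. That enzyme recognizes only units without hydroxyethyl groups. Calibrating against the bag allows for the rest, provided their share, the degree of substitution or DS, stays fixed.

In the body it climbs, probably because sparsely substituted material is cut up and removed first. Now, when does it climb? Most people picture a slow creep starting at the first sample. Yet the animal has been working on that starch since the first drop entered its vein. Most of the change is finished when the infusion is. An assay that counts every unit will read some 15–30% above the enzyme right then, and still within that range at hour four.

Here is what you do. First, digest the plasma in hot alkali, precipitate with ethanol, hydrolyze in acid and neutralize. Treat infusate standards likewise. Read every hydrolysate enzymatically and with o-toluidine, which responds to both kinds of unit.

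Second, measure the infusate's unsubstituted fraction. It should be near 1 − DS₀, where DS₀ is the starting substitution, so here 0.58.

Third, add infusate to ice-cold blank plasma, process it without delay, and confirm that the assays agree. Your end-of-infusion tube can never do this job, nor supply a scaling factor.

Fourth, report the o-toluidine concentration everywhere, peak included.

Fifth, compute DS = 1 − U/T from unsubstituted and total glucose, before converting either to HES. The ratio of o-toluidine to enzymatic HES is (1 − DS₀)/(1 − DS). That uses the same readings, so it offers no independent confirmation.

Sixth, for each dose, analyze the jump from infusate to first sample apart from any later movement.

These sizes are known only for one product in pigs over four hours. With humans, other starches or a bolus, draw blood during administration and establish the timing yourself.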